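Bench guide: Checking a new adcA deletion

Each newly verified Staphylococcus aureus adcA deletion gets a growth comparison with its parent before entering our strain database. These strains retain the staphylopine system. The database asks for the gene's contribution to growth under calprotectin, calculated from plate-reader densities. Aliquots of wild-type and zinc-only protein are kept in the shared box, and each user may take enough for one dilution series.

1. Take the wild-type aliquots. Metals left unbound by the zinc-only form seem to impair staphylopine's supply of zinc, so that form can give the deletion a defect that native calprotectin would not.

2. Grow both strains across the series with background metals fixed, because changing them may change which importer is needed.

3. Divide blanked treated readings by blanked untreated readings to obtain R, which removes baseline differences. Enter 1 − R(deletion)/R(parent) for each dose.

4. File any variant results separately, because they describe a different metal environment.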